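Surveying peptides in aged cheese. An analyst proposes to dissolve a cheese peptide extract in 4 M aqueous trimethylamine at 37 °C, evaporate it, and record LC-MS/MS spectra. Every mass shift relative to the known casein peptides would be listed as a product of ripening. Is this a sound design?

It needs a check first. Concentrated triethylamine and tripropylamine modify digests and purified peptides through trace aldehydes. On thinner evidence, trimethylamine adds 12 Da, probably from formaldehyde, so the cheese extract is at risk, and evaporation cannot be trusted to undo it. Search for +12 Da on N-termini and lysines, and prepare a parallel extract in a non-amine base at equal pH. A shift in both indicates some other aldehyde source. If it appears only with trimethylamine, leave it off the list of ripening products.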